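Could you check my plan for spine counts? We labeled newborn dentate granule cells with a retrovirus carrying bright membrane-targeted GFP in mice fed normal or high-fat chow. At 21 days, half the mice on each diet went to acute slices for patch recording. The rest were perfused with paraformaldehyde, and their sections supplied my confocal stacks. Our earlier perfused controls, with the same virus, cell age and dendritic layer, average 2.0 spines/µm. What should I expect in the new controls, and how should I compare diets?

A spine count reflects the spines present at fixation and the share of them that the label reveals. When young granule cells are sliced alive, patched and filled before fixation, counts can come out a little over half of perfused values, possibly because new spines retract. Absolute densities then transfer poorly between preparations.

Your stacks all come from perfused mice. The recordings used other animals, so the imaged cells never experienced live slicing or filling. Expect about 2.0 spines/µm in controls, with ordinary variation between cohorts, and apply no conversion.

Code the files so that you are blind to diet. Sample the same dendritic layer throughout, and confirm that GFP brightness is comparable between groups, since dim labeling hides small spines. Divide each cell's spine count by its traced dendritic length, then average the cells within each mouse. Compare diets using mice as the independent units, and report the difference with its confidence interval. Use the concurrent controls for that test, keeping the older ones as a consistency check.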